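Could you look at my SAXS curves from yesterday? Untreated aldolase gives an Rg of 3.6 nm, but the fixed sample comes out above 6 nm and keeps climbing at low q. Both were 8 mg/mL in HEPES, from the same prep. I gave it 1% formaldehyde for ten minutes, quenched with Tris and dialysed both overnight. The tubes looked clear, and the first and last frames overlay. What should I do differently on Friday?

The 1% formaldehyde has most likely cross-linked tetramers to each other. That dose suits cells, but it can aggregate purified protein at 8 mg/mL within ten minutes. Your untreated Rg is right for aldolase, and the overlapping frames argue against radiation damage. Soluble aggregates leave a tube clear but dominate at low q, so the 6 nm says little about shape.

On Friday, I would switch to BS3, which generally preserves overall shape, then fix dilute and purify afterwards:

1. Run a small pilot at 0.5 and 1 mg/mL with 0.25, 0.5 and 1 mM freshly dissolved BS3 in HEPES, pH 7.4, for 30 minutes at room temperature. If you must use formaldehyde, use fresh 0.1% for ten minutes and expect fewer links. Even that dose can cause aggregation beyond about 20 minutes.
2. Quench with Tris, pH 8, to 50 mM for BS3 or about 0.5 M for formaldehyde, and desalt promptly. A weak quench followed by slow dialysis lets the reaction continue, which is my second suspect, since 1% formaldehyde is about 330 mM.
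3. Check by SDS-PAGE without boiling, which reverses formaldehyde links. Choose the mildest condition that gives a good band near 160 kDa with little above it.
4. Scale up, allowing for losing half, then concentrate and run a Superdex 200 in HEPES with 150 mM NaCl. Keep the centre of the tetramer peak.
5. Spin for ten minutes at about 16,000 g and measure at 1, 2 and 4 mg/mL against the column buffer, alongside an untreated control. You want curves that overlay, a straight Guinier region, an Rg near 3.6 nm and I(0)/c close to the control's.

The quickest check beforehand is to run yesterday's leftovers on that gel. Species larger than the tetramer confirm links between molecules. If the gel stops at the tetramer but DLS or gel filtration shows larger particles, the modified protein is sticking together noncovalently, so use less cross-linker and concentrate the protein as little as possible.

If the upturn persists, ask for SEC-SAXS, which separates aggregates just before the beam. It might also rescue your existing sample, but check the remaining tetramer's curve against the control before trusting its shape. Aldolase is a stable tetramer at these concentrations, so unless fixation is the point of the experiment, you can simply measure it unfixed.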